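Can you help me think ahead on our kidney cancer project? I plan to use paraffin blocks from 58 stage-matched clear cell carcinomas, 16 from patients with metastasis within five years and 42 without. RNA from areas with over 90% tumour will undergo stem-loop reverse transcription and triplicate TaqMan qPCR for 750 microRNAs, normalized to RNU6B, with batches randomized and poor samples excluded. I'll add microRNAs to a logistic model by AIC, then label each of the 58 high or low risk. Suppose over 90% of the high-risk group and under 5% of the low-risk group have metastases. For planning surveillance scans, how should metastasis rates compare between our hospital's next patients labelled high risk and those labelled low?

Expect a much smaller gap in your next patients than 90% versus 5%, and possibly little gap at all. Those figures should not be used to set scan schedules.

The difficulty is that the same 58 patients choose the microRNAs, fit the model and grade it. That would matter less with one or two prespecified markers and hundreds of events, but you have 750 candidates and only 16 metastatic cases. If all were measurable and none carried information, roughly 37 would still pass p < 0.05. AIC is more lenient still, admitting a variable at about p < 0.16, and it takes no account of how many you searched. A handful of the luckiest markers could separate these patients almost perfectly. Triplicates, tumour purity and randomized batches improve the measurements, but cannot remove chance associations between patients and outcomes.

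In new patients, both groups' rates will move towards your hospital's overall rate, which would be about 28% if your 16 of 58 is representative. Real prognostic signal may preserve some separation, but the apparent fit cannot tell you how much.

Use repeated cross-validation in which filtering, marker selection and cutoff choice are all redone inside each training fold, and compare the result with runs on shuffled outcomes. Then lock the model and test it in an independent cohort against stage, grade and necrosis. Until then, keep standard surveillance, including for patients labelled low risk.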